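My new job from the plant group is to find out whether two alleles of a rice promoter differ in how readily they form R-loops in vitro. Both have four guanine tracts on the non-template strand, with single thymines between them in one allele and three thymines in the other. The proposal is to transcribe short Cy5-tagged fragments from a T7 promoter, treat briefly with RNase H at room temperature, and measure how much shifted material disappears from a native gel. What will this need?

The spacers worry me. These tracts can fold into G-quadruplexes, and in this kind of T7 assay, tighter loops mean more of the faster R-loop band outlasts a light digest. The single-thymine allele could look poorer even if the yields were equal. Quadruplex stability might be why, though that's unproven.

So I need to recognise the bands without relying on RNase H. Swapping GTP for 1 mM ITP should abolish both, and swapping it for 1 mM 7-deaza-GTP only the slower, with 4 mM GMP in each case. I'll also run untranscribed DNA, slowly cooled in 100 mM KCl and 40% PEG-200, to show where quadruplex alone migrates. Signal at that position, or remaining with ITP, won't count. Everything gets about 0.08% SDS and 10 mM EDTA just before loading.

Because resistance isn't consistent across labs, I'll test both alleles for 5 minutes at 25 °C and 30 minutes at 37 °C, next to untreated aliquots. Unless digestion is complete for both, I'll compare their untreated lanes using 100 × (both R-loop bands) / whole-lane Cy5 signal.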